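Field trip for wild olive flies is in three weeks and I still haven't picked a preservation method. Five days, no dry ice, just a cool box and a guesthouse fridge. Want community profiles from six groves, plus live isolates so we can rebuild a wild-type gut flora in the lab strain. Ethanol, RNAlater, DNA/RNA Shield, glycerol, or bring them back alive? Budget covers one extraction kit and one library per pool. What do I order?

Order DNA/RNA Shield, a compatible bead-beating kit such as ZymoBIOMICS DNA Miniprep, and ventilated cages for live flies.

- For profiles, surface-sterilise flies and crush them in about ten volumes of Shield, which needs no refrigeration. Aim for three to five pools of five per grove. Absolute ethanol is a good cheaper fallback. Sequence DNA, since RNA reads track ribosome content and can skew your inoculum ratios. That varies by host, so test the rebuilt mix against wild gut homogenate.
- For isolates, bring adults back on sugar and water, plus infested olives, kept cool but not chilled. Dissect and plate at home, then freeze isolates in 20% glycerol at minus 80 °C.

The dominant wild symbiont, Candidatus Erwinia dacicola, has resisted routine culture, so isolates alone won't rebuild the wild flora. Keep wild adults alive to attempt transfer by cohousing with your lab strain, and check live transport permits now.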